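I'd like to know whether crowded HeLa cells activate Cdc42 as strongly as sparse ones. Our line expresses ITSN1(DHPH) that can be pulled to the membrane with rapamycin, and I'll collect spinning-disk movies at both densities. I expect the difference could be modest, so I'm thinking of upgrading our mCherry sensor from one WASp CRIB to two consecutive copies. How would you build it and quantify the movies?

Keep your single WASp CRIB and replace mCherry with dimericTomato. That gives approximately twice the single domain's response, which is the extra range you need. Two consecutive copies would put the sensor on the plasma membrane in your activator-expressing HeLa line before you had stimulated it. The dimer partly prevents this, giving you a cleaner starting point at both densities.

Transfect the new sensor together with a membrane marker, and use the same acquisition settings for all dishes. Record a few resting frames, add 100 nM rapamycin, and continue for about five minutes. Place each measurement region well inside the cytosol, especially in crowded fields where a neighbor's membrane can intrude. Leave out cells whose marker shows a change in shape.

After correcting for background, score each cell as 100 × (1 − after/before). A typical response is a fall of about a third. Make the dimericTomato swap first, then run sparse and crowded dishes side by side and compare their depletion scores.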